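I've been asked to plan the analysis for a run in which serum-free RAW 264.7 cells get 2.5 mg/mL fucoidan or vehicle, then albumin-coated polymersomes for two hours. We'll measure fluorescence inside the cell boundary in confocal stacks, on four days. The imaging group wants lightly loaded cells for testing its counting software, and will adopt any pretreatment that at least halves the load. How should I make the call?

Particles stuck to the outside would be most people's concern, but the stacks let me exclude them. What catches my eye is the lone blocker compared with vehicle, which blends the intended action with any other. Gadolinium understates a neuron's sodium leak that way, probably by blocking an opposing current too. And saturating fucoidan increases bare polymersome uptake in these cells, which can disguise its blockade of scavenger receptors.

That only misleads someone who attributes the difference to a receptor, though. The imaging group just needs fewer particles per cell. Enhancement may well occur, but if it spoils the reduction, the pretreatment really has failed their test.

I'll keep the two groups, subtract background, and calculate one fucoidan-to-vehicle ratio per day. I'll report the geometric mean with its confidence interval, and recommend the pretreatment if that interval lies at or below 0.5.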